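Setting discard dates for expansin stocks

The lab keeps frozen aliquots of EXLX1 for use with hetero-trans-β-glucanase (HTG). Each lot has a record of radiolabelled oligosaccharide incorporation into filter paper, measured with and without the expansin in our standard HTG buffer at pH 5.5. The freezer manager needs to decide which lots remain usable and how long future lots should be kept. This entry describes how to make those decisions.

1. Discard nothing on those records alone, because active EXLX1 can show no stimulation at HTG's optimum of 5.5.
2. Assay fresh expansin against matched buffer in triplicate at pH 4.5, 5.5, 6.0 and 6.8. The response will probably peak at 4.5, but evidence is limited and preparations may differ.
3. Compare blank-corrected linear rates by difference and ratio, because low baselines inflate ratios.
4. Retest stored lots beside fresh material at the most responsive pH, where deterioration can show. Set discard dates by the age at which stimulation declines.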